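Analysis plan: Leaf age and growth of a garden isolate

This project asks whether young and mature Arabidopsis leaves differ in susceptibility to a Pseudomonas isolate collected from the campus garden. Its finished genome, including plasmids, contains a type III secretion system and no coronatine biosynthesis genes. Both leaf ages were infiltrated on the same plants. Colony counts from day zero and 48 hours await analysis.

We considered whether a second strain is required. When wild-type DC3000 is used to judge basal resistance, it can grow equally in leaves whose defenses differ, probably because coronatine suppresses salicylic acid responses. A coronatine-deficient partner is then needed. Our isolate cannot make coronatine, and our question concerns susceptibility to the isolate itself. We will therefore use the standard single-strain analysis.

We will first confirm comparable day-zero populations. We will then model 48-hour log₁₀ CFU/cm² with leaf age as a fixed effect, experiment as a block and plant as a random effect. The primary estimate will be the young mean minus the mature mean, with a 95% confidence interval.

An interval wholly above zero will indicate greater susceptibility in young leaves. A tight interval spanning zero will be reported as similar susceptibility to this isolate, without extending the claim to all defenses. Because reports on leaf-age effects conflict, tests will be two-sided, and the analyst will check agreement among independent experiments.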